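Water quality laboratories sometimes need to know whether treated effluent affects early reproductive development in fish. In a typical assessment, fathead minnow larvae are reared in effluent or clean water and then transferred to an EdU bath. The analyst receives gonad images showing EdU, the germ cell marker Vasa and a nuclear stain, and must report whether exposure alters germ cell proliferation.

First establish that clean-water germ cells label while their numbers rise. Somatic labeling cannot establish this: in larval zebrafish, EdU immersion can mark most soma yet no multiplying germ cells. Reports are inconsistent, and minnows require their own check.

If a growing germline stays blank, stain for phospho-histone H3, which bypasses analog uptake. Use tyramide amplification and include nucleus-wide staining, or many positives will be lost. Calculate the percentage of Vasa-positive cells stained per gonad, compare this relative index between stage-matched groups, and confirm differences with serial germ cell counts.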